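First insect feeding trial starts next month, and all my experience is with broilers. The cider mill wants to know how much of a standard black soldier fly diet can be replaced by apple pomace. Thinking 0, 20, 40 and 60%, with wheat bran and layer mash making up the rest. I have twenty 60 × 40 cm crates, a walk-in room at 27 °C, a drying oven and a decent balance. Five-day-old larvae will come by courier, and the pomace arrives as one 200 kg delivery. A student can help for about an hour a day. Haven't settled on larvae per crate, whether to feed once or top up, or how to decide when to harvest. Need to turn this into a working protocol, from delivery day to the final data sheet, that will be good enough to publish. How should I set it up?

Use five crates per diet, blocked by shelf, with 8,000 larvae each and a single feed. The crate is your replicate, like a broiler pen. Substitute on a dry matter basis, keeping the ratio of bran to mash constant.

On delivery, mix the pomace, measure dry matter and freeze it in portions. You will need about 60 to 75 kg. Give each crate 2.4 kg of dry matter, watered to about 70% moisture and warmed to room temperature. Try a few cups beforehand, because pomace holds water differently.

Rest the larvae overnight on control feed, count and weigh three samples of 200, then dose by weight. Cover with mesh and aim for 60 to 70% humidity. Have the student log every crate's core temperature and pH daily from setup, and weigh 50 larvae per crate every second day. Moist diets self-heat on different schedules, so crates in one room can be far apart midway yet match at harvest.

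Harvest each crate at 5 to 10% dark prepupae, with a cutoff at day 18, so slower diets can finish. Get extra help for sieving. Record days to harvest, total larval and residue weights, mean larval weight and final pH. Dry subsamples to constant weight, and freeze diets and larvae for protein, fat and ash.

Calculate survival, substrate reduction and dry larval yield per unit of dry feed. Fit block plus linear and quadratic dose effects, and agree beforehand what yield loss the mill would accept. Plot temperature and pH alongside growth. If those curves differ between diets, report performance as the combined effect of the feed and the conditions it generated.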